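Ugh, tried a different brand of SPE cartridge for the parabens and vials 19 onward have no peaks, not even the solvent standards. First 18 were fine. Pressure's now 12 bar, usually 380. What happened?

You've most likely got a major leak or a pump that has lost its prime. At 12 bar, little or nothing is going through the column, which explains the missing solvent standards too. The cartridges are unlikely to be responsible, unless shed particles caused a blockage that blew a fitting.

Stop the sequence, keep the vials cold and look at the pressure traces for injections 18 and 19. A sudden drop suggests a fitting, stuttering suggests air, and a climb followed by a crash suggests a blockage. Then check in this order:

1. Look for a popped fitting or split tubing at low flow, starting at the column inlet and working back through the injector. Remake the connection with a fresh ferrule. A leak after the column wouldn't lose that much pressure.

2. Check that the bottles have solvent and the inlet filters are submerged. If a line has drawn air, refill and purge each channel for about five minutes.

3. Make sure the purge valve is closed and nothing is running down its waste line.

4. If everything is dry and primed, disconnect the column inlet and collect the flow for two minutes per channel. Low delivery suggests a stuck check valve, so flush with water and then isopropanol, and replace it if necessary. If flow still doesn't return, run the pump leak test and call for service.

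If the pressure did climb first, change the guard or inline filter, then spin the extracts at about 10,000 g for ten minutes and transfer them to fresh vials before injecting any more.

Once you're back near 380 bar, equilibrate for ten column volumes and inject a solvent standard. If its retention and area match the early ones, rerun from vial 19, plus any earlier samples left without a closing QC. You shouldn't need to extract again, but check the remaining volumes and replace pierced caps, since the autosampler probably kept drawing sample.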